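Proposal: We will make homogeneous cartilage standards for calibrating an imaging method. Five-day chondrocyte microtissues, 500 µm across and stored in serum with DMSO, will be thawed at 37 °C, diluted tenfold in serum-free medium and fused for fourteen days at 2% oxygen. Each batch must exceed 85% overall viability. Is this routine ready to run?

Review: One might fear that the microtissues are too mature to merge, but five-day cultures are well suited to fusion. My concern is the single score for a structured sample. Combining parts that respond differently draws the apparent effect toward zero. In brain recordings, for instance, spikes at opposite points of a stimulation cycle cancel on averaging, so a strongly driven neuron seems indifferent.

Your surfaces would merely be outnumbered by the cores, but just as well hidden. A completely dead 10 µm shell leaves 88% viability, so you could certify standards that are laced with defects.

Please revise the thaw. Withdrawing DMSO and protein simultaneously can kill surface cells, leaving weaker staining and glycosaminoglycan-poor seams that outlast your culture period. Osmotic shock from the loss of protein is the presumed cause, though unproven. Rinse each 1 mL vial's contents in 10 mL of warm, DMSO-free medium containing 90% serum. Lower the serum to 50% and then 10%, holding five minutes at each, and wash into serum-free medium. Compare a pilot's surface viability and Alcian blue-stained joints with never-frozen controls.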